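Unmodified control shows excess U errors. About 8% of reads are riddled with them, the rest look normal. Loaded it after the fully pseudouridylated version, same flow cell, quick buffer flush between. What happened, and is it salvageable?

That's almost certainly carryover from the pseudouridylated library, and the run should be salvageable. A buffer flush leaves RNA behind, which then gets sequenced with the next sample. Pseudouridine triphosphate contaminating your control transcription would have affected nearly all the reads, whereas you have two populations.

To confirm, calculate the fraction of reference U positions miscalled in each read, especially as C, and overlay histograms from both runs. The bad 8% should sit on top of the modified sample. A little modified RNA getting into the control during library prep would look the same, but the shared flow cell is much likelier.

If the peaks separate cleanly, cut at the valley and discard the high-error reads. Drop reads under about 200 bases too, since they have too few Us to classify reliably. Apply the same cutoff to the first run to estimate how many modified reads slip through, and report the filter. That first run is unaffected, as it went on before the control.

If the peaks overlap, or this control will set a published false-positive rate or train a model, rerun it on a fresh flow cell, because filtering on errors biases the baseline you're measuring. In future, load the unmodified sample first or use separate cells. Don't count on the standard wash kit to prevent this, as its nuclease is a DNase.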